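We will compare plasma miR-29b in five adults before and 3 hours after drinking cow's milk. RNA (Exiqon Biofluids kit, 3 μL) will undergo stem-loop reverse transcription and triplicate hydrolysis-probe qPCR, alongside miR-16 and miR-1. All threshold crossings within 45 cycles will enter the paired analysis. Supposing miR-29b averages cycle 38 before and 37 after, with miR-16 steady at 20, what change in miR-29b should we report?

One cycle earlier with a steady reference works out to a twofold rise, assuming efficient amplification. Before using that number, I need to know whether cycles 37 and 38 are measuring miR-29b at all.

In a typical efficient qPCR, a single template molecule crosses threshold somewhere in the middle to late thirties. These wells therefore probably hold a few copies at most. At that level, chance sampling alone readily moves a result by a cycle, and some wells will fail altogether. Averaging only the wells that cross, or accepting everything up to cycle 45, makes the mean depend heavily on dropouts and stray late signals.

I also have to consider background. A hydrolysis probe rejects most ordinary primer dimers, but carried-over stem-loop primer, related microRNAs or trace contamination can still produce late signals. Background would only need to reach about cycle 37 or 38 to explain everything, which is quite plausible, and no blanks are described that would show otherwise. Steady miR-16 reassures me about extraction and gross inhibition, but it is roughly 100,000 times more abundant or more, so it says nothing about performance near the detection limit. Nor is miR-1 a blank, since it uses different primers and can be present in plasma.

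I would report miR-29b as too close to the detection limit to quantify, with no change established, and give the raw cycles and the number of positive wells. I would not report a twofold rise, or claim that levels stayed the same. To settle it, I would run no-template, no-reverse-transcriptase and extraction blanks alongside a synthetic miR-29b dilution series, use them to set detection and quantification limits, and repeat with more plasma-equivalent input. A fold change becomes reportable only if the samples sit clearly above background and within that validated range.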